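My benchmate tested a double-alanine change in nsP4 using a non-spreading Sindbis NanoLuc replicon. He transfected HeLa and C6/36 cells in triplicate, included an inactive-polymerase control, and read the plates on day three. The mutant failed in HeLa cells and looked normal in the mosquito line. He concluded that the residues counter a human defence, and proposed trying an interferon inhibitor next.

His mechanism is premature, because the mosquito signal may come from wildtype revertants, which can dominate within three days. Triplicates can all undergo that selection, and an inactive polymerase cannot expose it.

He should first sequence across both codons, using RT-PCR on DNase-treated input and early and late C6/36 RNA. If the wildtype peak's share of total peak height grows, the residues matter in both hosts. He should then report reversion and check for contamination by repeating with a newly isolated, verified plasmid. Only an entirely stable replicon with normal early kinetics would support tolerance.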